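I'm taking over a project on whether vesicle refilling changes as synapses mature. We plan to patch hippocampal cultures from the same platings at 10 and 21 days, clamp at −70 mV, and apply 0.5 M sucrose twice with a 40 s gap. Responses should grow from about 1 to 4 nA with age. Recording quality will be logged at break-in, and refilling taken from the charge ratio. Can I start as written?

What makes me pause is that the stimulus hits the cell and its connection to my amplifier together. A readout has working parts, and disturbing one looks just like disturbing the process. It reminds me of importazole, which blocks nuclear import but can also deplete the tagged protein used to follow import, perhaps by reducing its expression. The nuclear signal then exaggerates the defect.

My vulnerable part is access resistance. If it went from 8 to 16 MΩ, circuit theory gives peak ratios of 0.90 in young cells and 0.69 in old ones, both fully refilled. Charge should shift less, but I could still invent a slowing with age.

Sucrose can produce roughly that doubling by the second pulse, and a break-in reading won't reveal it. Before starting, I'll add a 5 mV hyperpolarizing step 100 ms ahead of both pulses to measure my own rise. I'll treat the ratios as relative, and with such unequal currents even that needs checking. If recovery falls as current times resistance rise grows, I'll shrink the currents by partial block with a slowly dissociating receptor antagonist, which should raise an artificially low ratio.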